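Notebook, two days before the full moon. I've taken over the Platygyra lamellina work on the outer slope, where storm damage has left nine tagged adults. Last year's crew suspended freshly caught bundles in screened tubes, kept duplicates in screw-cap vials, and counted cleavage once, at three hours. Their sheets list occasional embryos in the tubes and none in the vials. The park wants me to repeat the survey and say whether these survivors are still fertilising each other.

The usual calculation subtracts the vials from the tubes and credits the rest to neighbours, but it assumes that the vials reveal all selfing. They may not. These eggs sit with their parent's sperm, and a few percent could be selfed with nothing showing in the vials.

So my budget must go first to genotypes. I'll biopsy all nine adults, note when each spawns, and keep their eggs apart. I'll pick out embryos by the four-cell stage, rear them for about 36 hours, and have larvae and adults typed at several hundred SNPs. The paternity model must let the mother be the father and tolerate errors and missing adults. Non-maternal alleles will mark outcrossing, while purely maternal alleles with about half her heterozygosity will point to selfing.

I'll also add a six-hour count, since ageing gametes may self more readily. That idea rests on little evidence, but fresh two-cell embryos in the vials would support it.

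The park gets total fertilisation multiplied by the outcrossed fraction. Last year's figure is only an upper bound, and might include no crossing at all.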